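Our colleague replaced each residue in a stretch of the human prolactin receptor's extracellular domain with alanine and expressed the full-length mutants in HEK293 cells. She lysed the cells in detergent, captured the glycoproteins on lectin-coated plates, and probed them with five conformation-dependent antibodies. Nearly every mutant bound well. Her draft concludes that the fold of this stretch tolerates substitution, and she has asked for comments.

The conclusion needs confirmation on membrane-associated receptor. Mutants that look folded after solubilization and lectin capture can look misfolded in cells, sometimes raising a region's count severalfold. Evidence for this is narrow, so she should check directly. She should run the same antibodies, titrated, by flow cytometry on fixed, permeabilized cells, including the mutants that passed. In both formats, she should flag adequately expressed mutants when every conformational antibody falls below 50% of wild type after mock subtraction. Until then, she can claim only retained binding after solubilization and lectin capture.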